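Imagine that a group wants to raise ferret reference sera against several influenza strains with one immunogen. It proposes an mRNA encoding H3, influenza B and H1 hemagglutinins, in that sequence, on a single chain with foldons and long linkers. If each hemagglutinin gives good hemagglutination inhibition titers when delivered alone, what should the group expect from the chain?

Start with what produces a titer. The mRNA is translated, the protein folds and is secreted, and the animal makes antibodies, some of which block red cell agglutination. A complete chain contains one copy of each hemagglutinin, but the assay measures the antibodies that each elicits. Equal copy numbers therefore do not guarantee preserved responses.

Next, consider what fusion changes. Delivered alone, each antigen has its own free N-terminus. In a chain only the first does, and all acquire junctions and neighbors. Results for separate antigens cannot show whether those changes matter.

In mice they can matter. An antigen preceding B hemagglutinin in a foldon-linked mRNA vaccine can reduce B titers, and sometimes those of the adjacent hemagglutinin, despite long linkers. Which structural change is responsible is unknown. The evidence concerns one Victoria strain in mice, so a weak B serum is a possibility in ferrets, with no dependable estimate of its size.

Finally, reordering costs almost nothing before synthesis, whereas repeating an immunization costs animals. The group should build B–H3–H1 and check all three ferret titers against separately encoded antigens before relying on the sera.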